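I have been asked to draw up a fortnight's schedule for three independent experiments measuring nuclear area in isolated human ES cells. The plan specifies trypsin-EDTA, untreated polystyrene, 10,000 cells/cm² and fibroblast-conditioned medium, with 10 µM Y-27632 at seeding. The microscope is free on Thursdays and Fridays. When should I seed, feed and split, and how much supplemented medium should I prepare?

My timetable depends on an arrangement of cells that the culture conditions must keep producing. If an additive maintains that arrangement, treating it as a one-off aid changes the culture midway through. Growth also gradually removes the space between cells.

Here I might easily drop Y-27632 after the first night, as I would for survival alone, or seed a week ahead. The first has no assurance of keeping cells dispersed, and the second invites clusters. Either could cost me a microscope session.

The inhibitor weakens myosin II-dependent junctions, and when it is continuously present in conditioned medium, sparse cells attach to this plastic and self-renew mostly apart. So I will prepare enough for every feed at 10 µM. I cannot cover a shortage with mTeSR, which fails to support attachment here, probably because it lacks attachment factors.

I will seed on Tuesdays and image on days two and three, before small clusters emerge around day five. Stocks get split every three to four days, allowing roughly 32 hours per doubling. Independent seedings on successive Tuesdays give me only two experiments, so I will request a third week.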